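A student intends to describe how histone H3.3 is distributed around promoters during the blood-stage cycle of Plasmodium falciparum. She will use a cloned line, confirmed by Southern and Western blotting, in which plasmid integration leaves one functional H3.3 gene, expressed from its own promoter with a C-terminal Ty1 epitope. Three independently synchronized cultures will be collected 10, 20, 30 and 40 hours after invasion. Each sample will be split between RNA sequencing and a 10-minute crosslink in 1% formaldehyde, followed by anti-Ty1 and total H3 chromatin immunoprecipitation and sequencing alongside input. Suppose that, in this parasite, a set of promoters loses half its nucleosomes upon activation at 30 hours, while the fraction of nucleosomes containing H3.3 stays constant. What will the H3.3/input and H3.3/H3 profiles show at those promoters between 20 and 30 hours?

Let's draw one of these promoters across a population, with 100 nucleosomes at 20 hours, of which, say, 20 contain H3.3. At 30 hours we have 50 nucleosomes, of which 10 contain H3.3, for the same amount of DNA. Anti-Ty1 follows the fall from 20 to 10, total H3 follows the fall from 100 to 50, and input follows the DNA, assuming the usual sonication of crosslinked chromatin.

Could the tag spoil this? The only functional H3.3 gene is tagged and runs from its own promoter, so we have no competing untagged pool or artificial expression timing. Many total H3 antibodies recognise the C terminus, so the tag might weaken their binding to H3.3. But with the H3.3 fraction constant, that would scale both time points equally and cancel from our comparison.

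We should also think about replication, which is beginning around 30 hours. Extra DNA copies appear in both the immunoprecipitate and its matched input, so local copy number divides out. Library normalisation could still shift the baseline if H3.3 changed across the genome, but it would take a roughly twofold shift to erase our effect, and we would see unaffected promoters move together against our set only because of the local loss. Comparing with those promoters therefore preserves the contrast.

Finally, these promoters are extremely AT-rich and can be recovered and amplified poorly. We are comparing the same sequences over time against matched inputs, so that bias largely cancels, although low coverage and background may soften the measured drop.

So we expect H3.3/input to fall to about half, or roughly one log2 unit, between 20 and 30 hours, while H3.3/H3 stays essentially flat. H3/input should halve too. As the RNA rises, she should read this as nucleosome loss without selective removal or enrichment of H3.3.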